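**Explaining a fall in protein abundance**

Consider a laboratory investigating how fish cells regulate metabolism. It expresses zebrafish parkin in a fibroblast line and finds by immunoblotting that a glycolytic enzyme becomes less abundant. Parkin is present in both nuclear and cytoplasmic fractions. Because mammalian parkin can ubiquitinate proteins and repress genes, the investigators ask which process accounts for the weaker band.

The two processes are best separated by compartment. Substituting the catalytic cysteine seems simpler, but may abolish repression along with ligase activity. Even a purely transcriptional target can then recover and be mistaken for a substrate.

Attach an N-terminal nuclear export signal (NES) to otherwise normal parkin. Verify nuclear depletion by microscopy and fractionation, and adjust wild-type (WT) expression to equal that of the fusion. Measure target mRNA and protein with each construct and with empty vector (EV). Normalized band intensities give the retained effect:

R = (EV − NES)/(EV − WT)

An R close to zero favors repression. An R around one or higher shows that cytoplasmic activity is sufficient, although WT may repress as well. Intermediate values reflect mixed control or partial export. Confirm the assignment with promoter assays or with binding and turnover assays.

The design cannot distinguish nuclear degradation from repression by protein levels alone, and tagging may change ligase activity. It has been little tested, so verify in each species that the fusion loses the mRNA repression produced by WT.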